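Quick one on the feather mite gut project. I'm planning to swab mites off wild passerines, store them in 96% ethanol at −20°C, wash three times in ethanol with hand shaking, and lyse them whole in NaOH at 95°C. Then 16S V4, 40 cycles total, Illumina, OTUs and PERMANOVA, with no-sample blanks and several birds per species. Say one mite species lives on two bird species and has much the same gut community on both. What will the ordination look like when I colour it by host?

Let's follow a mite through the tubes. Ethanol kills bacteria but preserves their DNA, shaking removes mainly loose debris, and hot NaOH extracts cuticle and gut together. So we sequence some surface bacteria too.

Could those split the hosts? They would need to be both host-specific and a sizeable share of the reads. But these mites graze the same feathers that soil their cuticle, concentrating that material inside. If their guts match, either the available microbes are similar or gut residents dominate, and both cases limit the effect of a thin, washed coating. Rare surface OTUs could still shift a presence/absence analysis.

Swabs, ethanol and reagents also contribute DNA, which 40 cycles will reveal. That background should be shared across hosts, unless batch or mite biomass tracks bird species, so we mix batches, pool similar mite numbers and carry blanks through everything.

With abundance-based distances, we should see overlapping clouds with intermingled host colours, bird-to-bird scatter and little variance explained by host in PERMANOVA, provided the samples stand clear of the blanks. If they do separate, we should compare the final wash and a briefly bleached subset before calling it a gut difference.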